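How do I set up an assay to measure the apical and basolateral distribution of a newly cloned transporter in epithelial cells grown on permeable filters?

Use domain-selective biotinylation, labeling matched filters from either the apical or basolateral side, and confirm by confocal imaging. MDCK II cells are a good default.

1. Make a stable line with modest expression, since overexpression can saturate sorting. Keep the tag away from likely sorting signals, especially a C-terminal PDZ-binding motif. Check a predicted structure for exposed extracellular lysines and run a pilot pulldown on your exact construct, since the reagent can miss a surface protein that lacks them.
2. Seed about 500,000 cells per 24 mm insert with 0.4 µm pores and grow for five to seven days. Prepare triplicates for each side and a no-biotin control.
3. Check tightness by electrical resistance or fluorescent dextran leakage. MDCK II resistance is normally low, often around 100 ohm·cm².
4. Wash with ice-cold PBS containing 0.1 mM calcium and 1 mM magnesium. Add fresh 0.5 to 1 mg/ml sulfo-NHS-SS-biotin to one side, with plain buffer opposite, using about 1 ml above and 1.5 ml below. Label twice for 20 minutes on ice.
5. Quench both sides with 100 mM glycine, cut out the filters, and lyse each in 0.5 ml RIPA with protease inhibitors. Clarify and save 5% as input.
6. Capture on 50 µl of NeutrAvidin beads for two hours at 4°C and wash. Elute in sample buffer with 100 mM DTT for 30 minutes at 37°C, because boiling can aggregate transporters.
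7. Blot equal proportions of each eluate, and express each side as a percentage of their sum across three independent experiments.

Probe for podocalyxin (gp135) as an apical marker, E-cadherin as a basolateral marker, and GAPDH to detect intracellular labeling. Aim for about 90% of each surface marker on the correct side. If basolateral labeling is weak, try a high pore density filter and an isotonic triethanolamine buffer at pH 9.

Confocal z-stacks with ZO-1 staining also reveal intracellular pools and are your fallback if the transporter labels poorly. In that case, quantify its overlap with the apical and basolateral markers. If you know the substrate, compare initial uptake from each side, subtracting parental cell values, to locate the active transporter.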